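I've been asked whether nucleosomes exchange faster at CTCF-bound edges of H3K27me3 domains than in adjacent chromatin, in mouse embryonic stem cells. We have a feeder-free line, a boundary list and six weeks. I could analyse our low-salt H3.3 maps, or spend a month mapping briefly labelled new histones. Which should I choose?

The maps record what is present, and I need what is passing through. Abundance tracks supply only while disposal stays comparable. At repaired yeast DNA breaks, an acetyl mark on new histones can stay flat despite deposition, probably because enzymes promptly erase it.

If my edges instead hold H3.3 unusually long, I could call sluggish chromatin dynamic. For mouse, that's only a suspicion. But in one Drosophila line, average H3.3 peaks at dCTCF-bound boundaries where labelling shows reduced turnover, although both rise at GAGA factor sites. Why remains unsettled.

I'll do the labelling. I'll keep boundary and non-boundary CTCF sites separate, plot H3.3, label and nucleosome density from the same cells, and take the direction from the label against its flanks, allowing for occupancy.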